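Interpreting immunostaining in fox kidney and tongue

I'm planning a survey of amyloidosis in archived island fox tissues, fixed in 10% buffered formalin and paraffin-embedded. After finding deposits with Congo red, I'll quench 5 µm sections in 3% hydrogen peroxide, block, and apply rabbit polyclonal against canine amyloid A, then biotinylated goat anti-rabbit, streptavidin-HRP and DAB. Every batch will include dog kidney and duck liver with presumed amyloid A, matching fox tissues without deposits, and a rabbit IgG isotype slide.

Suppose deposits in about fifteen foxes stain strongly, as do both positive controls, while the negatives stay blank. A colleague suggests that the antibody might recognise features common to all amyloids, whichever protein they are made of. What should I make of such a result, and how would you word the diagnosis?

Your colleague's idea has a real basis, since amyloids share a cross-beta backbone and carry passengers such as serum amyloid P, which could contaminate an immunogen purified from tissue. To explain your result, though, antibodies against those features would have to be abundant enough to give strong staining at working dilution in paraffin sections. Antisera to amyloid A predominantly recognise that protein's own epitopes, and foxes are close relatives of dogs, so true cross-species recognition is much likelier. Staining in duck fits too, because parts of the protein are well conserved. Your controls don't formally exclude general amyloid binding, as none contains another amyloid type, but nothing points towards it.

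I also considered what the processing could contribute. Kidney contains endogenous biotin that binds streptavidin, peroxide may leave some peroxidase active, and deposits can adsorb immunoglobulin despite blocking. However, biotin mainly colours tubular cytoplasm, and all three effects would appear on the isotype slide. Provided that slide contains deposits and uses a matched IgG concentration, its blankness disposes of them. Formalin and paraffin processing tend to mask epitopes, which would weaken staining rather than create a strong signal confined to deposits.

I would therefore accept the result as AA amyloidosis and write: "Amyloidosis, AA type, with Congo red-positive deposits strongly immunoreactive for amyloid A in the kidney and tongue." List the sites for each fox, record the birefringence, and add "systemic" where multiple organs are involved. A known non-AA amyloid section or mass spectrometry on a few deposits would add independent support, but the diagnosis need not wait for either.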